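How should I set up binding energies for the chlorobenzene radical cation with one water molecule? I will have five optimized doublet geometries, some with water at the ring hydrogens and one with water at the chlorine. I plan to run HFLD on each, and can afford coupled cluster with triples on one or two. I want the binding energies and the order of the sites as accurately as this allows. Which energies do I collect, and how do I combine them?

Take the Hartree–Fock term from unrestricted (UHF) calculations. The dispersion step needs a restricted determinant, so it is tempting to use that determinant for everything, but the reference energy is a separate choice. For halobenzene cation–water complexes at tight settings, quasi-restricted orbitals (QROs) add about 0.7 kcal/mol to the average error, and restricted open-shell Hartree–Fock (ROHF) about 0.3. MP2 prefers ROHF here, but that preference doesn't carry over.

First, run UHF on the complex and on each fragment, keeping the complex's geometry and full basis. The counterpoise-corrected term is E(complex) − E(cation) − E(water). Add the dispersion calculated with QROs.

Use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. Cheaper settings roughly triple the error in comparing hydrogen-bonded with halogen-bonded sites. As precautions, skip PNO extrapolation and go no larger than aug-cc-pVQZ.

Next, read ⟨S²⟩ for each complex and its cation. A pure doublet gives 0.75. Treat a deviation above 0.2 as a rough warning, and compute the ROHF and QRO totals too. Strong contamination can make UHF the worst option, although the evidence for that is slight.

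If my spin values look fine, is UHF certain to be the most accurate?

No. Its advantage is an average, nobody knows the reason for it, and a clean ⟨S²⟩ is no guarantee. So whatever the spin values, run converged CCSD(T), canonical or DLPNO, on a representative geometry, and compare all three totals with it. In the DLPNO local energy decomposition, look for a large nondispersive correlation term that the triples don't offset, because HFLD omits both and relies on their cancelling.

If such a term remains, or all three totals miss, use full DLPNO-CCSD(T) with basis and PNO extrapolation. If a restricted reference is clearly closer, switch to it. Otherwise, rank your five geometries with UHF plus QRO dispersion.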